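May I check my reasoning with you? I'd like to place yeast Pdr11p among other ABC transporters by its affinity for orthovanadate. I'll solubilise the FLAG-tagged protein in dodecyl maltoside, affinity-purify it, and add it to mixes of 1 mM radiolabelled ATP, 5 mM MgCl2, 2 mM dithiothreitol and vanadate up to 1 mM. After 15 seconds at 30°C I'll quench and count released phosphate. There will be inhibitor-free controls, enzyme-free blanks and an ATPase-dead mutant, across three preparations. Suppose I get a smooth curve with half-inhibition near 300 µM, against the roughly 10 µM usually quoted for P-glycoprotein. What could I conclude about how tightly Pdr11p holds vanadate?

Fifteen seconds, with no preincubation, is what stops me. Vanadate inhibits ABC transporters by trapping ADP after hydrolysis, so inhibition builds during turnover, often over tens of seconds to minutes, and more slowly at low concentrations. Much of your phosphate could be released before trapping is complete. That would give a smooth curve shifted upwards, plausibly by the whole thirtyfold, and your blanks and dead mutant wouldn't reveal it. P-glycoprotein values generally come from much longer incubations.

So you couldn't conclude that Pdr11p holds vanadate weakly. Preincubate with vanadate and unlabelled MgATP for increasing times, then add tracer. Compare the half-inhibition value once it stops falling, ideally with P-glycoprotein assayed alongside.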